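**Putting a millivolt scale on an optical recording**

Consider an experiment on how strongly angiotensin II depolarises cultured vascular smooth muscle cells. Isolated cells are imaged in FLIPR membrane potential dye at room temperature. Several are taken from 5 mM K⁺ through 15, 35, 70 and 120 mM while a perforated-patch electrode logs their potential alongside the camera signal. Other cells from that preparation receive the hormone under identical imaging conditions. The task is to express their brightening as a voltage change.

A potassium calibration can mislead when its voltages are calculated from untested assumptions. Borrowed Goldman-Hodgkin-Katz permeabilities may make the span too narrow, and the Nernst equation makes it too wide if K⁺ does not dominate the potential. Here an electrode recorded the voltage at every step. Neither assumption enters, and an ordinary standard curve is the right treatment.

1. Subtract the background from every trace. For each cell, average a stable stretch in 5 mM K⁺ to obtain its baseline fluorescence, F0.

2. In the patched cells, read the plateau fluorescence, F, about 30 seconds into each step. The dye takes several seconds to respond, so earlier readings lag behind the electrode. As in any such assay, all solutions should contain equal concentrations of dye and of quencher.

3. Average the electrode signal over the same interval and subtract the baseline potential. This gives the measured change, ΔV.

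4. Plot ln(F/F0) against ΔV, fit a straight line and inspect the residuals. Call the slope b, in units of inverse millivolts. Every step can be included, whether or not the cell behaved like a potassium electrode.

5. Average the slopes from the patched cells, and use their spread to judge the uncertainty of the calibration.

6. Convert each hormone response with ΔV = ln(F/F0)/b, using that cell's own baseline. If the software exports ΔF/F0, add 1 before taking the logarithm.

7. Confirm that the responses lie within the calibrated range, and report their mean and uncertainty.

The results describe sustained changes from rest. They do not give the absolute potential of an unpatched cell, and the dye is too slow to follow single action potentials. Make a fresh curve for each new preparation or change of imaging conditions.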